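How can pure water appear to contain arginine? In anion-exchange analysis, unwashed glass vials give a peak almost exactly where arginine elutes, probably because the surface sheds material. In real samples the peaks merge and the result is too high, however closely replicates agree. Any measurement that cannot separate two contributors assigns their sum to the one being sought.

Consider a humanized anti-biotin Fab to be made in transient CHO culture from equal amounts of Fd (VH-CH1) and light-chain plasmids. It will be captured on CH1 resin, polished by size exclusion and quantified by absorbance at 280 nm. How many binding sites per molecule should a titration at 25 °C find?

The concentration comes from one peak, which will include any relative of the same size. Fab corresponds to arginine and self-paired Fd to the vial's contribution, so expect one site per molecule only if pairing is correct. Nonbinding dimer would lower the figure, perhaps suggesting damaged Fab.

Certain humanized heavy chains avoid retention by BiP and leave the cell as disulfide-linked homodimers, even with light chain available. They imitate Fab in CH1 capture, SEC-MALS, gels and melting temperature. Since they arise within the culture, a blank is no help.

Before titrating, identify the chain pairs by non-reduced intact LC-MS. If only Fab and Fd dimer are present, resolve the reduced chains and measure their calibrated molar Fd:light ratio, R. The dimer fraction is (R−1)/(R+1), so a ratio of 1.5 would mean lowering the assumed Fab concentration by 20%.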